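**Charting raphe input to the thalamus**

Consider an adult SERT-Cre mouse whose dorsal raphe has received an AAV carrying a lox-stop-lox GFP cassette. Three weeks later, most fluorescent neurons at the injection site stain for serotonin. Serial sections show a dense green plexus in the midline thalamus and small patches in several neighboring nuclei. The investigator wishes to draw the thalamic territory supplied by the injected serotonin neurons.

Establish the identity of the axons in each patch before drawing it. Incubate sections with chicken anti-GFP (1:1,000), rabbit anti-serotonin (1:5,000) and goat antibody to the serotonin transporter, SERT (1:5,000), for 48 hours at 4°C. Detect them with three distinguishable secondaries, and acquire confocal stacks (63×/1.4, one Airy unit). A patch belongs on the chart only when SERT or serotonin accompanies its varicose GFP fibers through consecutive optical sections.

This is necessary because Cre dependence is imperfect, and about two thirds of dorsal raphe neurons are not serotonergic. Most leak involves glia and local neurons, but from about one in a hundred to one in ten labeled ascending axons may also have the wrong identity. Neither soma counts nor Cre-negative controls reveal which axons these are. How often they form a whole false patch is unknown, so each patch is examined.

Express specificity as colabeled length over total GFP axon length, by region and animal. Tabulate fibers bearing only GFP as unconfirmed, using neighboring serotonin axons at equal depth to judge whether staining succeeded.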